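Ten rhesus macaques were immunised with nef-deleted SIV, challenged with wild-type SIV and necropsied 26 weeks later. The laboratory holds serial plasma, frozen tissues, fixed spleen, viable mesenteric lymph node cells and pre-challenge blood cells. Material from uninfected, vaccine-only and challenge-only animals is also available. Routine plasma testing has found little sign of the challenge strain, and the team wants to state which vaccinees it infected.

Begin with what infection leaves behind. Sustained replication yields plasma RNA and usually boosts antibody. A quickly contained infection may do neither, so PCR at 26 weeks can overstate protection. Yet infected cells make protein, which can remain in tissue and prime lasting T cells. Since only the challenge virus makes full-length Nef, that protein can reveal the missing cases. The steps follow from this.

1. Genomes identify the obvious infections, so run vaccine-specific and challenge-specific PCR on serial plasma, tissue DNA and cell-associated RNA. Compare anti-p27 titres before and after challenge. A rise supports overt infection, although an unchanged titre leaves controlled infection possible.

2. Memory is informative only if vaccination could not have created it, so exclude peptides from any retained Nef fragment. Stimulate node cells for about 14 hours with the remaining Nef 15-mers, overlapping by 11, at 5 µg/ml, with costimulation and a secretion inhibitor. Stain for CD3, CD4, CD8, IFN-γ, TNF-α and IL-2.

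3. The observed signal includes spontaneous activity, so for each cytokine combination, net percentage = stimulated percentage − medium-only percentage. Begin with a 0.01% cutoff, raising it if events are few or negative controls exceed it. Use vaccine-only animals, supplemented by pre-challenge cells.

4. Residual protein is a second witness, so stain spleen with an antibody specific for wild-type Nef. Score blind against all three control groups, allowing for diffuse staining with occasional foci. Because memory can survive antigen loss, test T cells whatever the staining shows.

5. Different histories need separate labels. Confirmed challenge viraemia is overt superinfection. Without viraemia, reproducible Nef responses, staining or trace challenge nucleic acid indicate probable controlled or cleared infection, especially when they agree. Valid negatives everywhere, with no boost, mean no evidence of infection. Otherwise negative animals with missing or borderline results are indeterminate.

The reasoning requires an unrepaired deletion and a vaccine that expresses none of the tested epitopes. Validation is slight, so sensitivity and specificity are unknown. Traces do not establish ongoing replication, and negatives do not establish sterilising immunity.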